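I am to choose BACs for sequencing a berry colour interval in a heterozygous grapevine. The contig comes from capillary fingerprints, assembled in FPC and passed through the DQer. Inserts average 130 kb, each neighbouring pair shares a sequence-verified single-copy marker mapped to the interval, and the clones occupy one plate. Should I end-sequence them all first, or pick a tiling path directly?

My first hesitation is that a cleanup using the assembly's own evidence can repeat its mistakes. Feed invoices and farmer interviews can likewise agree on antimicrobial use because both omit veterinarians' direct sales.

In FPC, strong false band matches from the initial build can survive the DQer and even 1e-60. Where bands are the only support, I would test contigs with about 20% or more questionable clones against independent anchors, checking that threshold locally because labs' results vary.

But that trap needs a join resting on bands alone, and I have none. Every overlap carries a unique marker from the right interval, which coincidental fragment sizes cannot supply. I'll pick the tiling path directly and send it for sequencing.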